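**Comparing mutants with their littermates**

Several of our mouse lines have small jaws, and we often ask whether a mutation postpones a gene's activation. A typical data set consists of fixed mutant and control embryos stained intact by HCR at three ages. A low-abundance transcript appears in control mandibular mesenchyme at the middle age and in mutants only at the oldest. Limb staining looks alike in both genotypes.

1. **Repeat the comparison on fresh-frozen sections before reporting a delay.** Whole mounts can lose faint facial signal, so a mutant that expresses less may seem to start later. Matching limbs cannot certify a negative mandible, and raising the probe concentration cannot either.
2. **Match embryos by morphology outside the jaw.** General developmental delay would otherwise confuse the comparison.
3. **Embed heads unfixed in OCT, freeze on dry ice, and section the entire mandible at 12–20 µm.** A reduced domain is easily missed.
4. **Mount both genotypes together, fix on the slide, and perform HCR.** Shared reagents and constant confocal settings keep sensitivity comparable.
5. **Demand signal above no-probe background in consecutive sections from several animals.** Isolated specks do not establish expression.
6. **Extend each genotype backward to a negative stage.** Otherwise, you can only say that onset is at or before your youngest sample.
7. **State the timing found on sections.** Evidence for the whole-mount bias is narrow and its cause unproven, so compare both preparations in your line instead of applying a standard correction.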